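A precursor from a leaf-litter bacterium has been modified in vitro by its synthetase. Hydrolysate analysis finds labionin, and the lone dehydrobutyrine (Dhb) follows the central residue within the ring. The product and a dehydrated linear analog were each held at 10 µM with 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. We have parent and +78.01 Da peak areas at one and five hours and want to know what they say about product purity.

Let U be the parent area and A the adduct area. If both species ionize similarly, the labeled fraction is f = A/(A + U).

Suppose a fraction p of the molecules can react. Thiol concentration is effectively constant, so these disappear with a first-order constant k, giving

f = p[1 − exp(−kt)].

Reading f as the share of defective product assumes that only leftover dehydroalanine reacts and that its reaction is complete. The first assumption seems safe if the linear analog stays unlabeled, especially since the ring adds a bulky quaternary neighbor. However, labionin can accelerate addition at this Dhb more than tenfold, probably by pushing it toward tetrahedral geometry. Thus p can equal 1 for perfectly cyclized material, and

k = −ln(1 − f)/t.

Evaluate this at both times. A uniformly reactive product gives similar values, plausibly 0.3 to 0.5 per hour, so most of it labels within five hours. A small, fast-reacting impurity in otherwise inert product instead gives a plateau, and the apparent k falls.

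Matching constants and a single adduct are consistent with activated Dhb, but purity must come from independent cross-link analysis. The suggested rate rests on one scaffold, so use your own pair to establish the enhancement.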